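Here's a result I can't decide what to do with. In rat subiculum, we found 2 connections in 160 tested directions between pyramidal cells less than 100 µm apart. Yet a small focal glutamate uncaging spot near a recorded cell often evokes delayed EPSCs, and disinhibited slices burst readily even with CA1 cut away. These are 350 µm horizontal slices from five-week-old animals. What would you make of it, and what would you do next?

My best bet is that recurrent excitation is real, but your pairs underestimate it. Two in 160 is 1.25%, with a 95% interval of roughly 0.15 to 4.4%, so your detection rate is low, though connectivity may be higher. Even sparse connections can support disinhibited bursting, especially when many cells burst intrinsically. Uncaging also samples many potential partners at once, so the three results are compatible.

Axons may be cut, or contact cells beyond your 100 µm range. Patching itself may also hide connections, even in clean recordings, possibly because approaching pipettes spill ATP and GTP that suppress transmission. This can happen in rat CA3, but is uncertain in subiculum. Cell type matters too, because subicular connections are not random. Regular-firing cells contact bursting cells, whereas the reverse seems rare or absent. You could also be missing weak or facilitating connections. Start by sorting the existing pairs by firing type, depth and proximodistal position, and reaveraging the negatives.

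The next experiment I would do is a calibrated uncaging map. Record cell-attached from several pyramidal cells to find the power and distance at which uncaging evokes spikes. Then map inputs on a 50 µm grid out to 400 or 500 µm, with inhibition intact, holding near the chloride reversal potential. Repeat each site and compare event rates with sham trials. Repeat some maps in 1 µM TTX, which should abolish spike-driven EPSCs and leave direct glutamate responses. Delay alone doesn't imply a polysynaptic route, because uncaging takes time to fire a cell. Responses that persist in 4 mM calcium and 4 mM magnesium, with power recalibrated, are more likely monosynaptic.

Then patch candidates at reproducible hotspots, more than 50 µm deep, averaging 30 to 50 trains of five spikes at 20 to 50 Hz. Limit pressure and repeated approaches, and interleave standard and ATP/GTP-free internals in separate, matched slices, watching for rundown. Distinguishing 1% from 4% takes roughly 500 directions per condition. Fill both cells with biocytin. If axons leave the slice early, try 400 µm slices or another angle. Frequent contacts between apparently unconnected cells argue against cut axons. For the bursts, cut away presubiculum and entorhinal cortex too, since either could drive them, and confirm block by NBQX and AP5.

If targeted pairs with intact axons still rarely connect with either internal, I would report sparse but effective recurrent connectivity. Until then, report a detection rate and state your internal solution.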